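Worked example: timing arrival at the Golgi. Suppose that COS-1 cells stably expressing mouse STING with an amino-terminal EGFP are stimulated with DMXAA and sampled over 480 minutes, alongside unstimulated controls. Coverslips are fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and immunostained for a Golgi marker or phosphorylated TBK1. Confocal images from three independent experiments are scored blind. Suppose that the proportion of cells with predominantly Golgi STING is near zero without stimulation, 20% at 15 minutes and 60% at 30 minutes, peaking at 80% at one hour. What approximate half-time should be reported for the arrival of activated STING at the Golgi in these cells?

The timing is meaningful only if the fluorescence follows responsive STING and sample preparation preserves its location. EGFP is a substantial addition and could hinder folding, ligand binding or exit from the endoplasmic reticulum. However, an amino-terminal tag leaves free the carboxy-terminal tail that recruits TBK1 and IRF3, and a shift from almost no Golgi localization to 80% of cells is incompatible with a seriously unresponsive protein. Movement alone does not prove signalling, but the phosphorylated TBK1 stain checks that. Because DMXAA activates mouse STING and is not expected to activate the monkey protein, an induced signal can reasonably be assigned to the construct.

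DMXAA is also a fluorescent xanthenone, so it could conceivably contribute to the image. To alter the scores, it would have to remain concentrated at the Golgi through washing and rival EGFP in its channel. It is excited mainly in the ultraviolet and should largely wash out, making this unlikely at 488 nm.

Fixation and permeabilization could distort the distribution too. Triton extracts lipids and might remove reticular STING preferentially, exaggerating the Golgi share. Here it follows crosslinking with 4% paraformaldehyde, which should retain a multipass membrane protein, and identically handled unstimulated cells show no Golgi predominance. Fixation should halt traffic within roughly a minute or two, which is small beside the 15-minute sampling interval.

Half of the 80% maximum is 40%, which lies midway between 20% at 15 minutes and 60% at 30 minutes. Linear interpolation gives 22.5 minutes, so the half-time to report is roughly 20–25 minutes after DMXAA addition. This is the time to the half-maximal proportion of cells with predominantly Golgi STING, and it includes drug entry and activation as well as transport.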